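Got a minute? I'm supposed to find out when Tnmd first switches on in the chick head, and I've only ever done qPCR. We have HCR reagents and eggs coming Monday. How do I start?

Start by using your qPCR to bracket the onset, then use HCR on fresh-frozen sections to see where the first expressing cells are. A small domain gets diluted in whole-head RNA, so HCR may find it earlier. Fixed whole mounts can miss faint expression in dense facial tissue and make onset look late. How much this affects chick Tnmd is uncertain, so compare both at your earliest positive stage before relying on whole mounts.

Today, book a cryostat and check that you have chicken Tnmd probes, ideally Scx too for marking tendon progenitors, with a different initiator and matching hairpins for each. Put Tnmd in 647, where background is lowest.

Incubate the eggs at about 38°C with humidity, holding any you want to stagger at around 15°C for up to a week. I'd collect on days 4, 5, 6, 7, 8 and 10, roughly HH24 to HH36, since Tnmd generally follows Scx as tendons differentiate. Set about ten eggs per point, stage each embryo by Hamburger and Hamilton criteria, and check your local rules for the older ones. Use three heads per stage for RNA, removing the eyes and brain to enrich for facial tissue. Freeze the rest unfixed in OCT on dry ice and store at minus 80°C.

For HCR, follow the Molecular Instruments frozen-section protocol. Cut serial 12 to 20 µm sections onto charged slides, fix in cold 4% PFA for 15 minutes, dehydrate through ethanol and rinse in PBS, skipping protease at first. You then prehybridize, hybridize overnight at 37°C, wash, and amplify overnight at room temperature in the dark. Heat the two hairpins separately at 95°C for 90 seconds, cool them for 30 minutes, and use each at 60 nM. Allow three days plus confocal time.

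Make your first run a practice on day 10 limb sections, where tendons should be obvious, with a no-probe control to show autofluorescence. Then work backward through the heads, keeping both controls in each run. A bright limb shows that the reagents work, but can't prove the head is negative. Once you have the last negative and first positive stages, fill in between them with at least three embryos each. If day 4 is already positive, collect earlier. Report onset as the earliest stage with reproducible signal in a named structure, and state the preparation.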